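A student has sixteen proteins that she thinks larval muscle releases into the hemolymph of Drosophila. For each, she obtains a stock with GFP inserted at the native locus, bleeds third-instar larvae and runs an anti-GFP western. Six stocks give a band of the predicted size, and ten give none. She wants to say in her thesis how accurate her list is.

**1. How do such blank lanes arise?**

Some proteins never circulate. Others are scarce, lose their tag or misfold, so blots can miss half or more of real ones.

**2. How should she judge her list?**

She should identically blot at least five comparably tagged, known circulating proteins of varied abundance. If a fraction s appears, the estimated miss rate is 1 − s. She should compare her six with 16 × s, remembering that few controls give a rough estimate.

**3. Does abundant mRNA make a blank decisive?**

No. Transcript levels may not predict detection, so those ten remain inconclusive.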